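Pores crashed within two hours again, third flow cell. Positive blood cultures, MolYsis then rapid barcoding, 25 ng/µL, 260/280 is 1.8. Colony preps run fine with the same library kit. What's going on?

My best bet is carryover from the MolYsis prep, which a normal 260/280 won't reveal. The contaminant is uncertain, but SPS (the bottle anticoagulant), haem and guanidine are candidates. Your colony runs largely clear the library kit.

Drop MolYsis, as beads are unlikely to rescue those extracts. Culture has already enriched the bacteria, so you can simply filter human reads computationally. Put 1 to 1.5 mL of untreated broth into the BiOstic Bacteremia kit, which removes inhibitors, with no extra spins or washes. If 260/230 is below 2.2, clean with 1.8x AMPure and two 80% ethanol washes. Benzyl alcohol extraction is a fallback.

Before risking another flow cell, compare 260/230 in old and new extracts and spike each into a working PCR, where inhibition that eases on dilution fits SPS or haem. Then trial one new extract on a used cell. Meanwhile, sequence urgent cases from a short subculture.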